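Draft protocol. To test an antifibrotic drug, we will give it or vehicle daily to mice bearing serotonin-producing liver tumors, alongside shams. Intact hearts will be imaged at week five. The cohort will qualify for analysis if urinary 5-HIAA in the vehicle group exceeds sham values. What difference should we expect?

Comments. Qualification rests on a downstream consequence, and such tests overlook positives that never complete the additional step. Bacteria escaping a cell-wall safeguard can be undercounted on ordinary agar, probably because they burst before forming colonies.

Here the additional step is oxidation to 5-HIAA, which mouse serotonin may partly bypass. The difference could be slight despite remodeled right heart valves, disqualifying a valid drug experiment. Reports conflict, so verify this locally while basing qualification on serotonin itself.

1. Collect individual urine over the final 24 hours and freeze it promptly.
2. Assay unconjugated serotonin, 5-HIAA and creatinine.
3. Check both markers against valve volume in vehicle and sham mice.
4. Qualify the cohort on ln(serotonin/creatinine) relative to shams, even if 5-HIAA is flat.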